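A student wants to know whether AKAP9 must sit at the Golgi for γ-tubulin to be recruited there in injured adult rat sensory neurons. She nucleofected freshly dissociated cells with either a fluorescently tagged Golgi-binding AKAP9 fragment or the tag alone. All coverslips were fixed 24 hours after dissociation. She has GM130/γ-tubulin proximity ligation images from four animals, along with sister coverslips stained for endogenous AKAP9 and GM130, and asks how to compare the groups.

Start from what produces a punctum. Proximity ligation gives a signal where GM130 and γ-tubulin lie close together, so the count per neuron is roughly background, B, plus a recruitment term, R. If the fragment leaves a fraction f of recruitment intact, control cells give B + R and fragment cells give B + fR. Their difference, R(1 − f), is the signal lost.

That reasoning needs comparably healthy cells. The fragment erodes viability during prolonged expression, which is why regrowth movies running to 64 hours call for marked CRISPR knockout. These coverslips, however, were fixed at 24 hours, within the fragment's useful period. Later decline cannot alter them, and knockout might not yet have depleted the protein. The fragment is the right tool here.

She should therefore proceed as usual. Confirm on the sister coverslips that endogenous AKAP9 has left the Golgi. Count puncta blind in tagged neurons, average each condition within each rat, and compare the four pairs of means. A consistent drop supports a requirement for Golgi-bound AKAP9 in recruitment.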